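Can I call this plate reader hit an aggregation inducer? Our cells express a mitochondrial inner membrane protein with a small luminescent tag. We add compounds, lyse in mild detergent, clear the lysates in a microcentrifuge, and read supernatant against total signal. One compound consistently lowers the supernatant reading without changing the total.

Not yet. Membrane proteins can sediment from mild lysates in readily dispersed material, which your reader cannot distinguish from resistant aggregates. Divide the vehicle and compound lysates, sonicate one portion of each on ice before clearing, and spin everything identically. Compare 1 − supernatant/total, reading a separate total for each portion. Choose a power that preserves the tag's signal and leaves a known aggregate pelleted while extracting VDAC. A compound effect that persists supports aggregation. If it vanishes, you have sonication-sensitive insolubility, which leaves the protein's folding an open question.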